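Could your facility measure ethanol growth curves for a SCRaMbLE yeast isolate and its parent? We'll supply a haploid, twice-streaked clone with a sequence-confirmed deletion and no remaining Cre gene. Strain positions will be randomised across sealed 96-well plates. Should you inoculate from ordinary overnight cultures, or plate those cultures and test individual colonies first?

Edge effects often spoil such comparisons, but randomising positions keeps them from systematically favouring either strain.

Expanding altered cells before measuring them can also let unaltered competitors take over. After Cre induction, cells that avoid recombination probably have such an advantage, and most stress-selected colonies may be unrearranged even when the uninduced plate is bare. That is why those selections need a Cre reporter and genotyping.

For this to happen, though, there must be unrearranged cells to enrich. Yours all descend from one verified deletion cell, which has no homologous chromosome from which to recover the missing DNA and no Cre to impose further damage. We'll inoculate from ordinary overnight cultures, match starting densities, and run the curves as usual.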